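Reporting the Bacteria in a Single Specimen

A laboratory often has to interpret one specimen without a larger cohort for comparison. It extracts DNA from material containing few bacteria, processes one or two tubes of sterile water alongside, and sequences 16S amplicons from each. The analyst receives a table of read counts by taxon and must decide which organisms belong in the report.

Such tables combine specimen DNA with reagent DNA. Rare contaminants, at roughly one template per PCR or fewer, enter reactions by chance, so absence from a blank cannot authenticate a taxon.

Check that blanks divided before amplification share a dominant contaminant. If they do, let C be its abundance within the specimen. Accept taxa above C and exclude those below about 0.2 × C. Intermediate taxa count as likely only when every blank lacks them. Low-load specimens without this reference require replicate PCRs, from which only reproducible taxa unexplained by controls are retained.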